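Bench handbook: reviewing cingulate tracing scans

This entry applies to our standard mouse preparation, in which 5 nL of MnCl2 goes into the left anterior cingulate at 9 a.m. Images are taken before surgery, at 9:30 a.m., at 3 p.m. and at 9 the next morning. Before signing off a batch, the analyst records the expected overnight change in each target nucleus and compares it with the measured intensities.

A hasty review would flag overnight brainstem dimming as an error, expecting faraway nuclei to peak last.

1. Divide path length by 5 mm/h. Arrival takes about two hours or less, so distance cannot rank these scans.
2. Confirm that the injection site faded, because dwindling supply lets clearance win.
3. Expect the locus coeruleus to fall, since direct targets lose their source.
4. Expect the nearer globus pallidus and substantia nigra to rise, possibly through striatal relay.
5. Check both delayed scans against the 30 min image, because these expectations are provisional.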